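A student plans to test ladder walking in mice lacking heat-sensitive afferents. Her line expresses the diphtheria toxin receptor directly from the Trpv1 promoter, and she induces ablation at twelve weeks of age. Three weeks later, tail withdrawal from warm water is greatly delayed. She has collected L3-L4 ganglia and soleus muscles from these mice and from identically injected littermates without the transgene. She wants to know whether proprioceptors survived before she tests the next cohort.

**1. What is the usual check, and when does it mislead?**

The usual check is to count lumbar parvalbumin neurons and examine spindles in one leg muscle. Its weakness is that it mainly samples limb proprioceptors, which differ molecularly from those serving the back. Some back proprioceptors express Trpv1 as embryos, so constitutive Trpv1-Cre can permanently activate an ablation allele in them. Even a receptor that is first used in adulthood then marks them for killing. Such designs require thoracic ganglia, back muscle and median motor column boutons to be examined as well.

**2. Does that concern apply to her mice?**

It does not. Her receptor is made directly from the Trpv1 promoter, with no recombination step to preserve a record of earlier expression. Only cells using that promoter around twelve weeks of age are targeted. Proprioceptors that expressed it briefly before birth have long since stopped making the receptor. She has no particular reason to expect selective back loss, and the tissue she collected is suitable.

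**3. How should she complete the check?**

First, she should code the samples to hide genotype and section the ganglia with a consistent sampling scheme. Staining for TRPV1 will confirm that the intended neurons are gone.

Second, she should count parvalbumin neurons per ganglion, adding Runx3 if available to distinguish proprioceptors from parvalbumin-positive touch neurons. She should avoid expressing them as a percentage of surviving neurons, because the ablation shrinks that denominator.

Third, she should stain the soleus for VGLUT1 and neurofilament and record the number of innervated spindles and tendon organs in matched regions.

Finally, she should compare the groups, treating each mouse as one observation. If TRPV1 neurons are depleted while proprioceptor counts and endings match the controls with reasonable precision, she can report sparing, name the tissues examined and proceed to the ladder.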